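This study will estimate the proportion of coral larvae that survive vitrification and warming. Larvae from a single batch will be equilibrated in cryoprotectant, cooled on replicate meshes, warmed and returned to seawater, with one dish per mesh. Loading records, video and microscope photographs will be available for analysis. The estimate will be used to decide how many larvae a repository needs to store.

Swimmer counts will be interpreted only together with body volumes. Larvae can apparently fracture during this procedure into pieces of normal appearance and motility. Treating each as a survivor could exaggerate recovery by a factor of two or three, even with exact loading records.

Before cooling, we will record the number on each mesh, N, and reserve untreated and cryoprotectant-only controls matched for batch and age.

Dishes will be filmed 24 hours after warming to allow for overnight deaths. The count S will include only forward swimmers shaped like controls. Irregular, stationary or spinning bodies will not qualify.

About 100 swimmers per group will be sampled without size selection and photographed with a stage micrometer. Each will sit in a shallow well holding no more than 1 µl of seawater, with the meniscus flattened. A fitted ellipse will supply the semimajor axis b and semiminor axis c, giving V = (4/3)πb²c. Visual judgment will not suffice, because losing two thirds of the volume shortens a body by only about 30%.

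The deciding analysis will compare volume histograms and medians. A pronounced reduction that cryoprotectant exposure does not explain will be read as probable fragmentation. Totals above N will strengthen that reading, but lower totals will not overturn it, since mortality can conceal splitting.

Every value of 100 × S/N will be accompanied by the treated-to-control median volume ratio. Where volumes are reduced, it will be labelled swimmer yield and treated as an upper bound on whole-larva survival.

Two unvalidated checks will be exploratory. We will recount swimmers above the controls' fifth volume percentile, varying that cutoff because natural sizes range widely. We will also estimate swimming tissue recovery as 100 × (S/N) × (mean swimmer volume/mean control volume).

Evidence for fragmentation is sparse, so each mesh will be examined separately. Settlement will require its own assay.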